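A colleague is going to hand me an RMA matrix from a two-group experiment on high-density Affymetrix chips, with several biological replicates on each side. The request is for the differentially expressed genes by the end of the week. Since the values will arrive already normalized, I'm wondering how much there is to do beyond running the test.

Normalized doesn't guarantee straight. Log ratios can still veer with intensity, presumably for technical reasons, and fixing that can add hits or, absent a fold-change filter, wipe out most.

I need M-versus-A plots first, meaning log2 difference against average, for the groups and for every chip against a trimmed-mean reference. Any veering calls for a single pool of around 5,000 probe sets with minimal rank variance, a lowess fit through that pool per chip, and subtraction of the fit chip-wide. I'll test the matrix as delivered if it's straight, and correct it first if it isn't.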